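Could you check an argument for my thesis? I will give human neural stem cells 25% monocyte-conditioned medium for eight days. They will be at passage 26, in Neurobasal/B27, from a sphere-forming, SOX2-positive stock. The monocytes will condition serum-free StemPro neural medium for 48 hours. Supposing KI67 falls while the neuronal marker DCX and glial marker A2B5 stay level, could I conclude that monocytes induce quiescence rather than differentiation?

Most examiners would ask whether carried-over serum had suppressed differentiation, but your conditioning medium contains none.

My concern is that you would be using a change in one readout to vouch for the silence of two others. Cells can remain able to answer a signal in one way while being unable to answer it in another, depending on their surroundings and history. The readout that moves shows only that something reached them.

For you, that readout is KI67, which falls whether cells rest or differentiate. The whole case for quiescence thus hangs on DCX and A2B5, and your conditions bias both towards no change. Neurobasal/B27 can hide their rise while proliferation still declines. Separately, by passages 20–30 the glial response can vanish and the neuronal one weaken. Neither SOX2 nor sphere formation guarantees otherwise. These are exploratory observations in one line, with no known mechanism, but they mean that you could label a differentiation signal as a quiescence signal.

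From that result alone, you could report reduced proliferation with unchanged markers in that medium at that passage, adding that masking is possible. To go further, thaw cells below passage 10 and repeat in KnockOut DMEM/F-12 plus 2% B27, next to your present base. Divide one conditioned batch between them at 5%, 12.5% and 25%, each with its cell-free control, and add a known differentiation inducer to separate wells. Argue against differentiation only if the markers stay level in young cells across media in which that inducer works.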